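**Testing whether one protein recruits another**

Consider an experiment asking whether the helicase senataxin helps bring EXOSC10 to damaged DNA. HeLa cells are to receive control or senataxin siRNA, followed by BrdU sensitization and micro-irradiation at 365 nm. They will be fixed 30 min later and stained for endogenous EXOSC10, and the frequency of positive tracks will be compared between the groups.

The natural first attempt is to take both cultures straight to the laser. In HeLa cells, however, EXOSC10 is so strongly nucleolar that even control tracks can be too indistinct to count. A loss after knockdown is then difficult to recognize.

Incubate the cells with 40 nM actinomycin D for 1 h before irradiating. This relocates EXOSC10 to the nucleoplasm and produces more conspicuous tracks. Do not substitute a general transcription-blocking dose such as 8 µM. The low dose acts preferentially on RNA polymerase I, while the high one also inhibits polymerase II and leaves fewer tracks containing EXOSC10.

Use a γH2AX co-stain to identify damage in 20–30 cells per preparation. Divide the number of γH2AX tracks containing EXOSC10 by the total number of γH2AX tracks, and multiply by 100. Any difference describes the effect of senataxin depletion in pretreated cells.

Begin with a treated dish and a vehicle dish, imaged identically. Once these show that the drug improves poor tracks without increasing γH2AX, give both siRNA groups the same pretreatment.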